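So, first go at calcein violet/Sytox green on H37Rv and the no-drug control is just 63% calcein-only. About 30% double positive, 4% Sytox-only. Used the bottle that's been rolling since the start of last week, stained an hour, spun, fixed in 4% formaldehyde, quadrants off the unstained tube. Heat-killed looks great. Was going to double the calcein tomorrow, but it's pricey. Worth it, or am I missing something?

Save the calcein. With 93% of events already calcein-positive, your problem is the extra Sytox signal, and I'd check three things:

- The culture is old. Ageing cells drift into the double-positive gate while Sytox-only stays low, so a bottle from early last week could explain your whole result. Repeat with a fresh subculture in Tween-containing medium at OD 0.3 to 0.6.
- The gate is probably too low. Live cells pick up some Sytox, so unstained cells put the line in the wrong place. Keep that tube for the calcein threshold, but draw polygons around the whole live cluster in a dual-stained, untreated sample and around the heat-killed cells.
- The cells may be clumpy. One dead cell in a live clump makes a double positive, so see whether these events have high scatter or pulse width, and gate singlets.

You can check the gate and clumping in today's files. Subculture now and allow three or four days, then compare young and old cultures using gates set on the young one, which should read about 90% calcein-only or better. Keep your single spin and validated fixation, since both stains hold up in formaldehyde without extra washes. Include fixed single-stain controls to check spillover, plus a live/killed mix. If the young culture still has high Sytox background, try a quarter of the concentration.

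If bright double-positive singlets turn up only in the old bottle, the assay was doing its job. Controls age during drug exposure too, so include an age-matched one at every time point.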